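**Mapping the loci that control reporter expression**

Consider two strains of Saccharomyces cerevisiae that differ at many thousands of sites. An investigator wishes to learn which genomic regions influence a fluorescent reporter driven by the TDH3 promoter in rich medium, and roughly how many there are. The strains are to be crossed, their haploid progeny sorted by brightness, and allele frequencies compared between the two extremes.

The customary design uses one meiosis and adds sorts for power. Three meioses, however, detect considerably more loci, and two extra rounds of sorting fail to match them. Linked alleles travel together, so selection responds to the combined effect of a block. Repeated sorting amplifies that response and can bring in weak loci, but only recombination shortens the block. A tally of peaks is consequently an unsafe tally of loci.

Sporulate the hybrid to at least 50%, release the spores and mate them overnight on YPD. Repeat, with no selection on the trait, for three meioses in all. Collect more than a million haploids of one mating type, gate the central 80% by size, and take 100,000 cells from each 5% tail of size-corrected fluorescence. A sort that disregards fluorescence provides the false discovery estimate.

Since findings vary among laboratories, carry a one-meiosis population through the same sorting and sequencing. The three-meiosis population should give clearly more peaks at an equal false discovery rate. Where it does not, invest in sorting or replication. Where it does, adopt three meioses for that cross and give any spare time to re-sorting.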